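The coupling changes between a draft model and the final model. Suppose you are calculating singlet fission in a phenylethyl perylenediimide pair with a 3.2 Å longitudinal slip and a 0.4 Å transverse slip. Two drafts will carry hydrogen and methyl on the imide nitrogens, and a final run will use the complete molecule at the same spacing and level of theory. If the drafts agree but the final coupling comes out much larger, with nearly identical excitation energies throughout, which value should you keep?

Keep the value for the complete molecule. In this compound and packing, both hydrogen and methyl caps underestimate the computed coupling between the singlet and the triplet pair by about 40%. The drafts agree because they share the error, and excitation energies are too insensitive to reveal it. Lost contact between chain hydrogens and the adjacent π core is the suspected cause.

If further runs at this geometry must be cheaper, leave at least ethyl on each imide nitrogen, following the chain's direction in the crystal. Expect a coupling within roughly 10% of the complete molecule's.

Do not rescue other draft values with a common multiplier. The cap's effect changes direction with packing. When the longitudinal slip shrinks to about 2.7 Å at the same transverse slip, ethyl gives a coupling about a quarter below hydrogen's.

For each additional packing, compute shortened and complete dimers with matching geometry and settings. Extend the cap until the two couplings agree closely enough for your purpose, and use that cap for the remaining runs on that packing.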